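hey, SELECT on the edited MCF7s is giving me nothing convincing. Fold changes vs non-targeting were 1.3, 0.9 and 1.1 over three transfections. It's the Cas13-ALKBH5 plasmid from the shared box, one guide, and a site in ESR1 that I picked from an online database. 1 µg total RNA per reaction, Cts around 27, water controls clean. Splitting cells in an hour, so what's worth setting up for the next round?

My best bet is that the site isn't appreciably methylated in your MCF7s, since database sites often come from other cells or from predictions. Next come poor delivery and an ineffective guide. Cts around 27 with clean water controls are workable, so I'd leave the RNA input alone.

When you split, seed these to be about 70% confluent tomorrow:

- Set aside a pair of 6-well wells for the METTL3 inhibitor STM2457, at about 10 µM for 48 hours, and DMSO. If the site is methylated, inhibition should give an earlier SELECT Ct after normalising to a nearby unmodified A. This is the most useful test.
- Seed a well to check delivery at 48 hours, using the plasmid's fluorescent marker or tag staining, and another for a western. MCF7s can take up large plasmids poorly, and untransfected cells dilute any effect. Below roughly 50% positive, sort or select before extracting RNA.
- If anyone has a guide and SELECT probes that have worked with this editor, add wells for that guide and non-targeting as a positive control.

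Meanwhile, send the shared plasmid for whole-plasmid sequencing to check that the Cas13 is dead, the ALKBH5 is active and your guide scaffold matches the Cas13 type. If it's dLwaCas13a on a short linker to just the ALKBH5 catalytic domain, check that your spacer covers the target A, since that editor seems to have very little reach and can fail with a guide a few bases away. Check that your probes flank the intended A in a DRACH motif, too. If you have FTO enzyme, treating leftover RNA with and without it is another quick test of the site.

If the inhibitor shifts a known site, such as MALAT1 A2577, but not yours, pick another ESR1 site from MCF7 data, ideally at single-base resolution. If neither shifts, troubleshoot the treatment and SELECT first. If yours shifts and delivery is good, try two or three guides covering the A for that dLwaCas13a editor. For other constructs, try three or four within about 100 nt on either side, plus one covering it. Include a catalytically dead ALKBH5 control once one works.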